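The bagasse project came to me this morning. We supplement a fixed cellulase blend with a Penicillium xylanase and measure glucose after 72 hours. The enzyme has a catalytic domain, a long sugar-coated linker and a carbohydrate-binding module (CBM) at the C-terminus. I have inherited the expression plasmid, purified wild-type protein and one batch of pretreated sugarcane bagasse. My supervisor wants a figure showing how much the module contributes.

Ordinarily one would remove just the CBM and compare, but that credits the module with any harm done by the dangling linker. Such a mutant can be stable and fully active on purified xylan, yet need several times more protein on biomass than the naked domain. Reports conflict on this, so I must test it on bagasse.

I therefore need two truncations from the wild type's expression host. One will end immediately before the CBM. The other will end a few residues past the last modelled catalytic helix, short of the Ser/Thr run, since clipping that helix could cost stability. I will extend it if it proves unstable, and hydrolyse well below the lowest measured melting temperature.

After measuring molar activities on xylan and bagasse, I will run replicated molar dose series spanning a hundredfold or more. At several matched glucose yields, I will divide the naked-domain dose by the wild-type dose for the net benefit of module and linker. Dividing the linker-bearing dose by the naked-domain dose gives the linker's effect. Near one, my controls agree. Clearly above one, the figure shows both ratios, net benefit first.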